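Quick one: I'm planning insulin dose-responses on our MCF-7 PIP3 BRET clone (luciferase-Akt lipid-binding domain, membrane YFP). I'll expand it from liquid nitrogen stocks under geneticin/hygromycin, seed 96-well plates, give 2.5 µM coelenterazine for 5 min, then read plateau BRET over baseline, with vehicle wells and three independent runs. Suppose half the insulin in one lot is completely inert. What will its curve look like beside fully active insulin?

I'll start from what the cells actually see. If half the insulin is completely inert, it neither activates nor blocks the receptor, so a nominal 10 nM dose behaves like 5 nM of good insulin. The same factor applies at every dose, which means I only need to rescale the concentration axis.

Could recovery from liquid nitrogen upset that? A thawed clone can differ somewhat in sensor expression or insulin responsiveness, changing its BRET window or absolute EC50. But expansion under both antibiotics gives it time to recover and helps retain the constructs. More importantly, when both lots are tested on the same cells, any such change applies to both curves. To hide or mimic a twofold shift, it would have to differ about twofold between the cells receiving each lot, which is not plausible for wells seeded from one suspension. I would simply put both lots on the same plate in each run.

I also wonder whether the top of the curve might look lower. It could if the series stops short of saturation, and insulin can keep recruiting IGF-1 receptors in MCF-7 cells at high concentrations. But that would only reflect an unfinished curve, since twice the nominal dose still reproduces any response given by the good lot. A series extending well past the EC50 takes care of it.

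So I expect a parallel curve shifted twofold to the right, about 0.3 log units, with the same baseline, slope and maximal plateau. If fully active insulin has an EC50 of, say, 5 nM, the half-inert lot will show about 10 nM. Its response will approach half the normal value at very low doses, and the curves will converge at saturation. The shift is modest, so I would use twofold or threefold dilutions and compare the EC50 ratio within each run.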